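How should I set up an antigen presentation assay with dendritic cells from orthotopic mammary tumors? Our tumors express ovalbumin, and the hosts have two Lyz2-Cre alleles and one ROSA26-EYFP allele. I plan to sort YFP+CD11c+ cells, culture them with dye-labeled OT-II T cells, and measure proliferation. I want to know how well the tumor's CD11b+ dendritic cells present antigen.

Sort the dendritic cells by surface phenotype, and leave YFP out of the gate until you know how many it marks.

There is a mammary tumor model in which your reporter combination labels only about half of CD11b+ dendritic cells, monocytes and macrophages, although nearly every alveolar macrophage is positive. Tumor neutrophils fare worse, at about a fifth in mice that also have stabilized β-catenin, which is less than in lung. Your gate could thus discard many of the cells you want while admitting CD11c+ macrophages. Other groups' results are mixed, so get numbers for your own colony.

1. Take tumors from about three reporter mice of each genotype at the assay endpoint.
2. Put lung through the same digestion, and use its alveolar macrophages to confirm that you can detect YFP.
3. Gate live CD45+ singlets, exclude Ly6G+ and CD64+ cells, and select CD11c+, MHC II-high, CD11b+ cells.
4. Draw the YFP boundary on the matching population and tissue from a Cre-negative tumor-bearing mouse, since background differs by cell type and site.
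5. Calculate the labeled fraction. If it is high, a YFP gate is reasonable, and you can budget cells from that fraction. At half, the gate would double the tumor material you need.
6. Plate equal numbers of sorted cells with your T cells, including T-cell-only and peptide-pulsed controls.

Do not assume that labeled and unlabeled dendritic cells present equally well, or that they differ. You can plate them separately if numbers allow. Since your question concerns the whole CD11b+ dendritic population, use the full marker-defined gate for the main assay.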